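Holding a condition constant favours whichever candidate is most at home in it. That is the thread through today's reading. Newborn mouse pituitary cells barely outdo adult cells at forming organoids in the rich adult medium, but far outdo them in a leaner one. Possibly they make several of the supplements themselves.

Soil bacteria scored for iron-scavenging molecules show the pattern too. Strains differ in their preferred carbon source, so one that produces plenty on glucose may make almost none on succinate. In both fields, the size of a difference belongs partly to the test.

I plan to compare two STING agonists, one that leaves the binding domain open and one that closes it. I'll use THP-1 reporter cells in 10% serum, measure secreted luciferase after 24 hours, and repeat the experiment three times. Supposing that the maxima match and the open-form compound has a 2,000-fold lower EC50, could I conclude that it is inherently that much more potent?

My compounds stand where the ages or strains did, and the duration stands where the medium did. Luciferase piles up, and a slow agonist can still be gaining apparent potency when a quick one has nearly finished. If the open-form compound is slower, its lead might be tens of times smaller at 8 hours. I'd be crediting the molecule with something that depends on my schedule. Bacteria can be ranked by their best yield, but I have no equivalent best hour.

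So I could claim 2,000-fold at 24 hours only. To say more, I need full curves at 8, 16 and 24 hours, and a log-scale test of whether the ratio changes across independent runs. I also need STING phosphorylation over the first several hours, normalised to a loading control, at each compound's EC80. A lag wouldn't implicate the open domain, since a very dilute compound may simply bind or accumulate slowly. If the ratio drifts, I'll report all three values with their times and leave the cause open.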